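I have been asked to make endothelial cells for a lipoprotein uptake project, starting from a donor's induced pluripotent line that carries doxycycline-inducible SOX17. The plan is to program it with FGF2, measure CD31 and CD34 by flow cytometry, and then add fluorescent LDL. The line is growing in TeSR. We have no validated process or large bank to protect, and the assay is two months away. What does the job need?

First, I should put this line into E8 and passage it several times before it sees doxycycline. In H9 cells, that history gives about 90% CD31+CD34+ after SOX17/FGF2 programming, and TeSR gives less. My bet is that the donor line gains too, though I won't count on H9's figure until I have stained it. If I went straight to adjusting doses, I could miss a gain available before induction even starts.

What would switching cost me? Only a few passages, and I have two months. With a bank to rebuild, I would compare the media side by side first, but here I can simply change over. Three passages is my opening try.

After that, I'll hold doxycycline at 500 ng/mL or above for four to five days, replate on day 2, and keep 25 ng/mL FGF2 present until harvest. I'll read CD31 with CD34 on days 5 and 8 and take the better day for LDL uptake, since unconverted cells would muddy an average. The line goes into E8 at its next split.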